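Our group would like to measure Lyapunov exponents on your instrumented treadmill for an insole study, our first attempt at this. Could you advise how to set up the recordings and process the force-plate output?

I'd estimate the short-term exponent with Rosenstein's method, testing everyone in each insole in randomised order, with the same shoes and speed. Allow six minutes of treadmill familiarisation, then record five minutes per insole without handrail use. Sample at about 1000 Hz and zero the unloaded plates between trials.

Analyse side-to-side and front-to-back centre of pressure separately, combining the plates if there are two. Filter lightly and identically, say at 20 Hz, detect heel strikes, and resample 150 consecutive strides to 15,000 points as one block, which preserves stride timing variation.

Choose each signal's delay by average mutual information and dimension by false nearest neighbours, then fix both for all trials. Around 10 to 25 samples and five or six dimensions are typical. Exclude neighbours within one stride in time, and plot the mean log divergence until it levels off. The rapid rise can last about two strides side-to-side and longer front-to-back, so the conventional half-stride fit may capture only its start. One option is to fit between 10% and 90% of the rise from starting value to maximum, inspecting every plot, since a long, slow climb makes this unsuitable. Report the conventional fit too. Higher slopes mean faster divergence.

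Add a lower-back accelerometer if you can, because insoles can alter centre of pressure without changing trunk stability. It is also the better signal if the plates prove noisy. Before recruiting, pilot a few people twice in the same insole to see how small a difference you could detect.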